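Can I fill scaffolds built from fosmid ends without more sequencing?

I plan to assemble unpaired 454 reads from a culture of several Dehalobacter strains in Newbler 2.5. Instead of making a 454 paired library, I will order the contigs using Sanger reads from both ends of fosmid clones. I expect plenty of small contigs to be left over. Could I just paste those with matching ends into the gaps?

You can use them, but look for local overlaps and merge each shared stretch once. Pasting duplicates the overlaps, and insisting on matching ends loses real bridges. Your fosmids change only the scaffolding. These are still Newbler 2.5 contigs, in which a repeat's body often serves several sites although its tip suits only one.

Take 1,000 bases from each gap edge and BLASTN them against every contig, including those already placed. Inspect hits with identity over 95% and E below 1e-10, and keep walking from hit to hit until you reach the opposite edge.

When an alignment stops short of a contig's end, search the leftover piece separately. Does it match the flank at another copy of that repeat, and does it lack support from reads anchored at your gap? If both answers are yes, drop it in favour of your unique flank. If not, hold both paths for fosmid pairs or PCR to settle.

Compare each fill with the distance implied by the spanning clones. Keep it if the length fits and pairs support both junctions, and amplify across any gap they leave undecided.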